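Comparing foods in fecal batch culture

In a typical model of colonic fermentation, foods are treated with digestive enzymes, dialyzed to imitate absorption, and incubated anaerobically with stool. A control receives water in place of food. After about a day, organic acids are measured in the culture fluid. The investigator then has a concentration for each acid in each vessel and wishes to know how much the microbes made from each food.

A final concentration is the starting concentration plus whatever was made, minus whatever was consumed. Food digests can supply acids even after thorough dialysis, and a water control cannot account for them. An acid may therefore finish above the control despite having fallen throughout incubation.

Sample every vessel immediately after inoculation, and never substitute one food's baseline for another's. For each acid, calculate the food's net effect as [C(end) − C(0)] for the food minus [C(end) − C(0)] for the control. Comparing endpoints alone is adequate when measured starting differences are negligible beside the effect of interest.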